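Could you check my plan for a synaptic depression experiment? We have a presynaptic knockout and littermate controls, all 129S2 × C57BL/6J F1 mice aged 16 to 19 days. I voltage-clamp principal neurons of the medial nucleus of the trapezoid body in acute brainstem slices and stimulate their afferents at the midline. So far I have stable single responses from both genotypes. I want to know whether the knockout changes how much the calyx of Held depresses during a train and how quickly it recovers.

Keep your mice and run a standard train protocol. This background causes trouble when depression is measured with sound in a living animal. There, the hybrids fire rapidly even in silence, which probably depresses the calyx beforehand and leaves little for sound to add. That firing is driven from the cochlea. Your slices are cut off from the ear, so the terminals rest until you stimulate them, and the first response is a valid reference.

1. Identify calyx inputs by their large, all-or-none EPSCs. Set the stimulus comfortably above threshold so that the axon follows every pulse.
2. Hold temperature and external calcium constant, and match ages between genotypes, since all three affect depression.
3. Compensate series resistance and monitor it throughout. Poor clamp underestimates the large first EPSC most, making depression look smaller.
4. Deliver 40 pulses at 100 Hz. Collect about five trains per cell, roughly 30 seconds apart, and confirm that the first EPSC returns to its original size each time.
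5. Divide the mean amplitude of the last five EPSCs by that of the first. One minus this ratio is the fractional depression.
6. Follow further trains with a single test pulse, using one delay per sweep and covering about 20 ms to 15 seconds. Calculate the recovered fraction as (test − steady state) / (first − steady state). Fit an exponential against delay, adding a second component if the data require it.
7. Compare depression and recovery between genotypes using all cells that pass your quality criteria. Analyze blind to genotype, and account for cells coming from the same mouse.

Report the first EPSC's absolute amplitude alongside the normalized values, because normalization hides any change in initial strength. You can then read a difference between the groups in the ordinary way, as an effect of the knockout under your slice conditions.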